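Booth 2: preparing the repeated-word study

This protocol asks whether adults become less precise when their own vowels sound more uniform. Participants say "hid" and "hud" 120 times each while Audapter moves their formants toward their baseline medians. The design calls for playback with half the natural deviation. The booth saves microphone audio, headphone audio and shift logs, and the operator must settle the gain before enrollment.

1. Pilot gain 0, because processing errors alone may leave about half the deviation. Rigs may differ.
2. Track both recordings independently offline over matching windows, because logs only list requested shifts.
3. Put F1 and F2 on a common scale with c = 1200 × log2(F / offline baseline median), then take D = sqrt(c1² + c2²).
4. Divide each speaker's mean heard D by mean produced D to learn what was delivered. Gain 1 should give about 1.
5. Raise the gain only if this ratio is clearly below 0.5, since otherwise you will attenuate too little.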